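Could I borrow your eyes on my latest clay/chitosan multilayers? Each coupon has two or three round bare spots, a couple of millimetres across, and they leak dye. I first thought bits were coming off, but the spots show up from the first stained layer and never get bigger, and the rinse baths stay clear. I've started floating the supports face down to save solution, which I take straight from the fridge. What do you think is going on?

My bet is air bubbles trapped under the floating supports. They keep solution off a round patch from the very first layer, which fits the fixed size and clear rinses. Floating face down catches air, and cold solution releases more as it warms.

- Bring the solutions and rinses to room temperature, then degas by brief vacuum or sonication, or let them stand overnight.
- Wet the supports thoroughly and lower them edge first at an angle, lifting and relaying them once in each bath.
- Float one in a clear dish and look from underneath, at the start and after ten minutes. Immediate bubbles were trapped on entry, while later ones came out of solution.

For a quick check, coat one coupon your current way and another face up in warmed solution, and compare the first stained layer. If both have spots, suspect patches of support that aren't wetting, from grease or drying. Soak fresh supports in 25% ethanol for 15 minutes, if compatible, then rinse well. Try another sheet if that fails.

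To save solution without floating, clamp each support face up under a ring and pipette on a few millilitres. I'd remake the spotted coupons, as extra layers will leave those patches thinner than the rest.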